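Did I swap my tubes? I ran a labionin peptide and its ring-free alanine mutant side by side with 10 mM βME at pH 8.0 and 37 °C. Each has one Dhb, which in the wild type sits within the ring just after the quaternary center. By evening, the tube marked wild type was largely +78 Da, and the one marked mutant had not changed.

Your labels are probably right, and the parent masses will confirm it. Linear Dhb barely reacts under such gentle conditions. An adjacent labionin can make it far more electrophilic despite the crowding, possibly through ring strain, so you needn't invoke leftover dehydroalanine.

This isn't established across scaffolds, so check yours. Confirm that iodoacetamide adds nothing to the wild type and that its derivatized hydrolysate contains labionin by LC-MS. Then repeat, sampling at one and five hours. One adduct climbing from roughly a third to a clear majority fits activated Dhb.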